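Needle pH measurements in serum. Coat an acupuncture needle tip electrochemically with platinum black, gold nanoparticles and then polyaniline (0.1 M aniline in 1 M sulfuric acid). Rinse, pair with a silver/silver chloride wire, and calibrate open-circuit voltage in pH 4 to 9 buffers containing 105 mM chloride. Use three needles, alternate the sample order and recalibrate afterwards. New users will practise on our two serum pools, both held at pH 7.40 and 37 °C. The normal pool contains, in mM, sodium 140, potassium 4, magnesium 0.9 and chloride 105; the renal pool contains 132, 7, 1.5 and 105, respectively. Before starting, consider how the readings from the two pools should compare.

The polyaniline film leaves the sulfuric acid heavily protonated. During rinsing and calibration it sheds acid and exchanges protons with each buffer, its potential shifting by roughly 60 mV per pH unit. It briefly carries the previous liquid through each transfer, then re-equilibrates over seconds to minutes. In either serum it meets the same proton activity, while the silver/silver chloride wire meets essentially the same chloride activity.

The film also meets different cations, which could conceivably enter it and shift its potential. However, its nitrogen sites bind protons strongly and offer no selective pocket for these metals, and the small sulfate dopant gives little lasting cation-exchange character. Sodium plus potassium changes only from 144 to 139 mM, so even a full, indiscriminate Nernstian response would give about 1 mV, or 0.015 pH unit. Potassium and magnesium change more in proportion, but a shift of 0.05 unit would require marked selectivity for them over abundant sodium, which this coating should lack.

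Over the following minutes, proteins adsorb and serum reductants such as urate and ascorbate reach the film. These can slow its response or nudge its oxidation state, but protons still cross a protein layer readily, and it remains a working pH sensor during brief immersions. The effect should be largely shared between pools, and alternating the order and recalibrating will expose lasting drift. Meanwhile, serum left in an open cup loses carbon dioxide and becomes more alkaline, but that is of little concern while the pools are held at 7.40 and measured directly.

The two pools should therefore read the same, near pH 7.40, within needle repeatability of roughly a few hundredths of a unit. The renal electrolyte pattern should produce no discernible offset. The exercise can proceed as planned, with calibration at 37 °C and each voltage allowed to settle.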